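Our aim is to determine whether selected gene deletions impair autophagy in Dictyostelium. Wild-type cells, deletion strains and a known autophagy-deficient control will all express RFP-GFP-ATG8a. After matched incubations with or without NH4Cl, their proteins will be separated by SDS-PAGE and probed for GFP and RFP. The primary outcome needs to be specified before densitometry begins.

The primary outcome will be P / (P + F), where P is the background-subtracted anti-GFP signal of cleaved RFP-GFP (about 54 kDa) and F is that of the full-length reporter (about 70 kDa). Cleavage can leave the fluorophores connected, so scoring free GFP could return almost zero throughout and conceal a defect.

As evidence for this pattern is limited, we will verify that the 54 kDa band binds both antibodies and diminishes in the deficient control. Free GFP (27 kDa) will be added to P only if it is detectable and autophagy-dependent.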